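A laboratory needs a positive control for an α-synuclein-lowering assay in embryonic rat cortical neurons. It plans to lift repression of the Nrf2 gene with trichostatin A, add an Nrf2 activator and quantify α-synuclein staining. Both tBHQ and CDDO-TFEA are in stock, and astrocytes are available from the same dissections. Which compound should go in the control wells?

Activators can both engage Nrf2 and stress neurons. As an unproven working model, write:

Change in α-synuclein = stress-driven gain − Nrf2-driven loss.

These terms can cancel, so tBHQ may induce Nrf2 targets without lowering α-synuclein. Matching activation fixes the second term, leaving stress to decide. Therefore, find doses giving equal 8-hour Srxn1 induction in astrocytes, where Nrf2 is unrepressed. Among these, choose one causing neither Jun induction nor death in astrocyte-free neurons. Expect this to favour CDDO-TFEA near 250 nM, but verify that mouse-derived dose in rat cells.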